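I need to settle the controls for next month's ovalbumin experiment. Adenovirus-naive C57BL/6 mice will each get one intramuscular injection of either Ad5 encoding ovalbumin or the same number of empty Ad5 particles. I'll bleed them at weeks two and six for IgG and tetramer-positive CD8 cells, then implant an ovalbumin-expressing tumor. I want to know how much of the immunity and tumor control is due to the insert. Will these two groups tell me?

Empty Ad5 causes trouble as a control when it comes before an Ad5 vaccine. In mice, that earlier exposure usually weakens or wipes out the antibody and CD8 responses to the encoded antigen, so a real prime looks more valuable by comparison than it is. Labs get differing results, and antibodies occasionally go up instead. If I were valuing a prime, I would compare against buffer followed by vaccine and check the empty vector's effect on each readout myself.

But my mice start out naive and get one injection. Weeks two and six are just two bleeds after the same dose, so there is no later Ad5 dose for the control to interfere with. Both groups meet the vector once, in the same amount, and differ only in whether it encodes ovalbumin. Any nonspecific effect of the particles on tumor growth is shared, which is what I need to isolate the insert.

I'll match the route and injection day, randomize the mice, and run vaccine against empty vector as planned.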